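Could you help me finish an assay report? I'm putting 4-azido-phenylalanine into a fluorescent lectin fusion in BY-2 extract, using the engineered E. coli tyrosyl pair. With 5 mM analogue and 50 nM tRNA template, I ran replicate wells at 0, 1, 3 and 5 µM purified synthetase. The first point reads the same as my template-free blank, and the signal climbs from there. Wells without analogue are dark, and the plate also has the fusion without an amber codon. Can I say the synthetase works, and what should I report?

Yes, you can, and the standard comparison with and without analogue will serve. That comparison misleads when an extract charges the suppressor tRNA by itself, as BY-2 apparently can with this azide. In that event, wells fluoresce even with no engineered enzyme in them. Your series starts at 0 µM, with analogue and tRNA present, and that point sits at the blank. The extract is therefore making no detectable product on its own, and you can attribute the rise to your synthetase.

Subtract the blank from all wells, then divide each value by the corrected signal of the fusion without the amber codon. Plot this suppression efficiency against enzyme concentration, showing the spread among replicates. Report the analogue-free value beside it as your measure of readthrough with natural amino acids.

Choose the lowest dose that gives the yield you need, and confirm the azide in your lectin by click labeling or mass spectrometry. Your present controls cover these conditions. Run them again if you switch extract, tRNA or analogue.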